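Under one drug, Ral proteins form rings around mitochondria, while under another they collect in specks next door. Both are recruitment, but a score based on overlapping colours can overlook the specks. Repeating the experiment only reproduces the omission, because the score demands that the protein share the organelle's pixels as well as travel there.

This is a hazard of any measurement with an extra condition built in. Real effects that don't satisfy it go unrecorded, however large the sample.

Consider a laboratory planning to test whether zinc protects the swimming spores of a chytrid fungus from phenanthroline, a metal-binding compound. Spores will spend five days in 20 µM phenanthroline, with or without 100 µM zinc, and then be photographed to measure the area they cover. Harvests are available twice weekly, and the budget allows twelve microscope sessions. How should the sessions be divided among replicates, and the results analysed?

It is tempting to photograph twelve harvests once each. But area demands growth on top of survival, much as overlap demands coincidence on top of arrival. Zinc can keep these spores alive without allowing them to grow, at least in one species, and such survivors are as easily overlooked as the specks. Twelve replicates could yield a very precise zero for a treatment that protects.

The sessions are better spent on four harvests, each in duplicate wells with solvent and zinc-only controls. Photograph each on day 5, switch all wells to plain medium, and photograph again to verify that spores remain. Use the third session on day 9. Compare combined with chelator-only coverage on both days, using a beta mixed model, which suits proportions, with metal, chelator, time and their interactions, and wells nested within harvests. Report an early advantage as growth during exposure, and one that appears only later as preserved ability to recover.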